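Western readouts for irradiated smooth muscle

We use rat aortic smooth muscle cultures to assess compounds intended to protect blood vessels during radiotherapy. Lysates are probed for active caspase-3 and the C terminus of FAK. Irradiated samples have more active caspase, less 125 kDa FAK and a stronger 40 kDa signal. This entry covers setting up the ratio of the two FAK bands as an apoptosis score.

The ratio reports cleavage only if the upper band supplies the lower. DNA damage can instead induce FRNK, a separately transcribed C-terminal portion of FAK, while FAK falls independently. A compound that merely inhibited transcription could then look protective. Induction varies among cell types, so check these cultures first.

1. Disrupt an upstream FAK exon, sparing FRNK's internal promoter and exons. Confirm FAK is absent, then irradiate. This is the deciding control, because a fragment cannot form without its parent.
2. Irradiate unedited cells with QVD-OPh and verify inhibition. A caspase product should diminish, whereas FRNK remains.
3. Amplify FRNK's unique first exon, a FAK-only region and a shared region by RT-PCR. Induction gives a rise, no change and a rise, respectively. Shared primers alone cannot identify the message.
4. Remove the FRNK-specific noncoding region. Losing the small band while retaining FAK confirms its source.
5. Adopt the ratio only if the band requires both FAK and caspases. Otherwise, score apoptosis with a direct caspase assay.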